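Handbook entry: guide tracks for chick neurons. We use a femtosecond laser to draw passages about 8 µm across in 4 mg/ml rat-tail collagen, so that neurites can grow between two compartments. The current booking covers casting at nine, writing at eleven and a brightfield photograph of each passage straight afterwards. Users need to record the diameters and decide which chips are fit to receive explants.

The lines in these photographs arise when laser-generated bubbles push collagen apart. Gas can linger for two hours, and freshly set gel closes as it leaves, so the photographs cannot qualify a chip. Split the booking across two days.

1. Coat the glass and PDMS with aminosilane, then glutaraldehyde, to stop the gel detaching.
2. **Set the collagen and store it hydrated for about 24 hours before writing.** This matters most, because day-old gel can hold an emptied passage open.
3. Find the bubble-forming dose in day-old gel at each working depth, since deeper passages come out narrower. Begin with 800 nm, 1.2–1.4 W and a 40×, 0.8 NA water objective, and vary the scan speed.
4. Write, let all gas disappear, and record diameters by confocal reflectance, which shows the collagen walls.
5. Perfuse 0.5 µm fluorescent beads to prove continuity. Add explants afterwards, because cells obstruct beads.

Support for the wait is qualitative, and the minimum is unknown. Before shortening it, repeat steps 4 and 5 with identical passages in gels of several ages.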